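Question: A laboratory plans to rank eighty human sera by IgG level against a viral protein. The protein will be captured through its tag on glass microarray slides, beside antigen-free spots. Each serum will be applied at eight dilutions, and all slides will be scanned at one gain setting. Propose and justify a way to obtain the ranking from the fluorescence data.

Model answer: Each sample yields a curve with both a position and a height. A summary of position alone, such as an individually fitted midpoint, is unchanged when the whole curve is multiplied by a constant. It therefore loses information wherever height varies with the quantity of interest.

That occurs in bead-based serology, where polyclonal samples can plateau orders of magnitude apart. As the cause is unknown and the evidence limited to one format, it is only a suspicion for slides. If it applies, EC50 will put sera with dim plateaus too high on the list.

The laboratory should not dismiss flat signals as saturated, because they may still measure antibody level. It should first overlay the curves without rescaling. A shared plateau with sideways shifts would justify EC50. Widely differing plateaus call for subtracting the antigen-free signal and ranking by area under the curve over the same log-dilution range, with no shared top imposed. Finally, it should compare area, EC50 and one near-plateau reading with an independent quantitative assay by Spearman correlation. If slides behave like beads, the two readouts that retain height should agree better.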